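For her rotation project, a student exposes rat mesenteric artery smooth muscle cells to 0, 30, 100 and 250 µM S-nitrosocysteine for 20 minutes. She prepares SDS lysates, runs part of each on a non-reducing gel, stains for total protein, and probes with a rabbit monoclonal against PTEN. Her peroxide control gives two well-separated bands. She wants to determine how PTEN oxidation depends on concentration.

**Question 1. Does her control justify using oxidized/(oxidized + reduced)?**

No. It shows only that the antibody recognizes the peroxide product. After S-nitrosocysteine, oxidized PTEN may go largely unseen, probably because its epitope is hidden. The ratio then reads low. As a matter of arithmetic, if half the protein were oxidized but detected at one-tenth efficiency, she would calculate 5/(5 + 50), or about 9%.

**Question 2. What should she run and calculate?**

She should quantify the decline of the reduced band and test whether it reverses. Once any excess alkylator is removed, every lysate, including the zero dose, is split three ways for treatment with vehicle, 20 mM ascorbate or 20 mM DTT. Incubation lasts 30 minutes at 25°C in the dark. She quenches with non-reducing sample buffer containing 100 mM maleimide and loads matching amounts on one gel.

Each reduced band is divided by its own lane's total-protein stain, yielding R with vehicle and T with DTT. This choice matters most, because a denominator built from PTEN bands would fade along with the signal. She plots **100 × (1 − R_dose/R_untreated)** and labels it percent loss of reduced PTEN, since it has not been calibrated as absolute occupancy.

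**Question 3. How can she tell what the loss means?**

If summed PTEN decreases with dose while T holds steady, oxidized protein is evading the antibody. Complete recovery also permits 100 × (1 − R/T), an estimate of basal plus induced reversible oxidation. Decreasing T instead warns of degradation, cell loss, irreversible damage or incomplete reduction.

A band restored by DTT but not ascorbate argues for a disulfide, as long as her ascorbate reduces a known S-nitrosothiol. Restoration by ascorbate suggests S-nitrosation.

These checks matter because the effect has been seen with only one antibody and cell type. If her resolved bands sum to T at each concentration, she may use the ratio after all.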